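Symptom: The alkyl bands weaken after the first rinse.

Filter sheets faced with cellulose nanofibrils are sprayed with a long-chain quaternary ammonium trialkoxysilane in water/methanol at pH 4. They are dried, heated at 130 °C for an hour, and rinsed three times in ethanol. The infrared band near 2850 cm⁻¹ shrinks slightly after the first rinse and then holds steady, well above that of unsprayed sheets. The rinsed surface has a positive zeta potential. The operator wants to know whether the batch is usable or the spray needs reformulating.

A spectrum of thoroughly washed cellulose shows only the silane that was fixed firmly enough to survive the washing. If fibrils go directly from a pH 4 bath into a wash, that can be almost none, probably because condensation is slow in mild acid. The alkyl bands are then faint or missing, and the remedy is to react for about 24 hours near pH 8.

Here the sheets were heated before any rinse, so the silane had its chance to condense in place. The ordinary interpretation holds: the first rinse removed a little loose material, and the steady signal comes from the retained coating. The positive surface agrees with this reading.

Complete the routine release checks.

1. Take pieces from the center and edges of several sheets, along with an unsprayed control that has had the same heating and rinsing.
2. Dry every piece fully, since residual ethanol also absorbs in the alkyl stretching region.
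3. Collect spectra with consistent contact pressure. Compare the bands near 2850 and 1467 cm⁻¹ after scaling to the same cellulose reference band.
4. Rinse once more, dry, and measure again. Any change should fall within the scatter of repeated readings.
5. Confirm that treated pieces are positive and the control is negative in the same electrolyte at the same pH.
6. Check that flow through the sheets meets the usual specification.
7. Accept the batch if these checks pass, and record the value after rinsing as the reference for later batches.

Leave the spray at pH 4. Making it alkaline would speed up self-condensation in the reservoir and could produce particles that block the nozzle or the filter pores. If a later batch keeps losing signal with each rinse, check the oven temperature, heating time, and amount sprayed. Resistance to ethanol does not establish resistance to alkaline cleaners, so test those separately if the filters will meet them.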